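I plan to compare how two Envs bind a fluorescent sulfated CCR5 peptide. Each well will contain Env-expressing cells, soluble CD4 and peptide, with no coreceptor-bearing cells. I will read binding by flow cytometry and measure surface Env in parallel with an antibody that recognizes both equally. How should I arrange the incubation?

Unequal expression could imitate unequal binding, but your antibody measurement lets you correct for it.

A common incubation can mislead when it suits candidates unequally. A drug dispersed in an acid-resistant polymer, for instance, can release well at the standard test pH and poorly in a more acidic gut. In fusion assays with an Env that uses it poorly, this peptide works best when present throughout a two-hour hold near 27°C, apparently because truncated CCR5 engages slowly after the peptide binds.

That delay requires a truncated coreceptor, and your wells contain none. You are measuring only peptide binding, which is quick. Use one short incubation for both Envs, with the same temperature, duration and peptide dilution series, and read without washing, because the peptide binds weakly and comes off quickly. Subtract the signal from Env-negative cells, and normalize to surface Env.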